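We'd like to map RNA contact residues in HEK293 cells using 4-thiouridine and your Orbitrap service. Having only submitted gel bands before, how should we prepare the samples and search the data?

Plan on submitting an enriched, in-solution digest, because crosslinked peptides are too scarce to find reliably in a gel band. For a proteome-wide map, I would start as follows.

1. Grow about ten 15 cm dishes per sample with 100 µM 4SU for 16 hours. Aim for three replicates and an unirradiated control, piloting one pair first.

2. Rinse with cold PBS, drain, and irradiate on ice at 365 nm with 0.2 to 0.4 J/cm².

3. Capture complexes on oligo(dT) beads under denaturing conditions, finishing with detergent-free washes. For a single protein, use a stringent IP instead. Silver stain an RNase-treated aliquot, expecting little protein in the oligo(dT) control.

4. Denature in 4 M urea, dilute below 1 M with 50 mM Tris at pH 7.9, and add 1 mM magnesium chloride. Digest with RNases A and T1, benzonase and nuclease P1 for at least two hours at 37 °C, then with trypsin at 1:20 overnight.

5. Desalt on C18 to remove competing nucleotides. Load onto TiO2 in 80% acetonitrile, 5% TFA and 1 M glycolic acid, wash without glycolic acid, and elute with 1% ammonia. Acidify promptly, desalt and dry. Keep the flow-throughs and 5% of the input.

6. On your submission, specify peptide-RNA crosslinks and request a 90 to 120 minute data-dependent run, HCD near 30%, Orbitrap MS2 at 30,000 resolution, and the raw files. Confirm the loading buffer before resuspending.

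7. Search with the free OpenMS NuXL tool, since routine searches miss these adducts. Use a 4SU preset, human sequences plus contaminants and decoys, up to three nucleotides, two missed cleavages, and 10 ppm precursor and 20 ppm fragment tolerances. Make sure the adduct list includes crosslinked 4SU with both one phosphate (+306.0253 Da) and two (+385.9916 Da), since the latter can be a major product even after P1. Filter crosslinks separately at 1% FDR.

Accept sites that replicate and are absent from the control, naming a residue only where shifted fragment ions bracket it. If the pilot is sparse, run the saved input to distinguish poor capture from poor enrichment.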